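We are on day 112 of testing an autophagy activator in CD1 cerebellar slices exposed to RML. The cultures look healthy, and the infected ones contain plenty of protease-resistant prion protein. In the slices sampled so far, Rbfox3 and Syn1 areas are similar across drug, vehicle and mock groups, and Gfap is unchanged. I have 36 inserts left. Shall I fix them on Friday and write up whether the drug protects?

A Friday harvest would probably produce a negative verdict on a drug that has had no damage to prevent. Your controls look as they should at sixteen weeks. RML in wild-type slices can run at about its pace in living mice, where degeneration trails far behind prion buildup. Expect detectable loss from around twenty weeks. Flat Gfap is no reason to stop, as it may never respond in these cultures.

Keep dosing, and divide the remaining inserts between days 140 and 168, with every group represented at both. Declare day 168 the primary endpoint now. Healthy slices can reach it, and eight more weeks of three 1 mL feeds requires 24 mL per insert, plus spare.

At each harvest, average Rbfox3 and Syn1 area over three granule-layer confocal fields per slice. Compare infected vehicle slices with same-age mocks first, and assess the drug only if they have lost signal. The onset is not firmly established, so if those controls still overlap on day 168, report the experiment as inconclusive.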